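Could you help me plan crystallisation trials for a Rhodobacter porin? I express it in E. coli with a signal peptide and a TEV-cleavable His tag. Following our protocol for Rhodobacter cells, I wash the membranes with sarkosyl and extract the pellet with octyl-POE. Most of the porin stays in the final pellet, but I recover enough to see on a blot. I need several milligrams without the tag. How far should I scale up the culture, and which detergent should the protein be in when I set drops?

Before growing more cells, try extracting total membranes that have never touched sarkosyl. That wash can leave a recombinant porin insoluble in a detergent that would otherwise release it, even when the procedure works in the native organism. Scaling up could simply give you a larger pellet of lost protein.

Split a small membrane sample, pretreat half, and extract portions of each with 5% Elugent or 1% SB3-14 overnight at 4 °C. Spin at 100,000 × g for an hour and blot equivalent amounts of all supernatants and pellets, including the wash. Evidence for the effect is narrow, so let this blot decide your route. Check tag cleavage too, because SB3-14 can inactivate TEV.

If direct Elugent extraction works, dilute to 1.25% detergent, purify on nickel, cleave, and pass over nickel again. Elugent is a mixture, so exchange it for 0.45% (w/v) C8E4 by gel filtration before setting drops. Confirm folding from the oligomeric state and from unheated versus boiled gel samples, then calculate your culture volume from the new yield.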